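Glance at the sleep totals of the standard ceh-17 mutant worm, and you might decide that the gene has nothing to do with sleep. You would be wrong. Breed the mutation into a normal background and the worms sleep less. The original stock hides the effect.

Protein chemists can be fooled by a DNA carrier called pESC-LEU. It includes an easily missed gene that reportedly interferes with placing a light-activated chemical hook in proteins, so partners that really touch may escape capture. In each case, baggage in a familiar tool passes for a negative result.

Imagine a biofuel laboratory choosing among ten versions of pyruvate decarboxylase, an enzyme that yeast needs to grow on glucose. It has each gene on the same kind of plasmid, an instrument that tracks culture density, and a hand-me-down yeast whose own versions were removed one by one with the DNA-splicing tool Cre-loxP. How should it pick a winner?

The familiar tool is now the yeast, and the false negative would be "no difference between enzymes". Such a strain can have a built-in speed limit, possibly because repeated editing has shuffled its chromosomes. Middling and excellent enzymes then give the same growth, as does the yeast's own.

The first job is to put the native gene back and see how nearly it restores the growth rate of unedited yeast in the same medium, with an empty plasmid as the baseline. Roughly 70% can be workable, whereas 30% should raise doubts. If rescue falls that far short, the laboratory should start from healthy yeast and remove only the necessary genes with Cas9, because fixing one obvious suspect may not lift the limit. After repeating the check, it can race all ten enzymes in the new strain.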